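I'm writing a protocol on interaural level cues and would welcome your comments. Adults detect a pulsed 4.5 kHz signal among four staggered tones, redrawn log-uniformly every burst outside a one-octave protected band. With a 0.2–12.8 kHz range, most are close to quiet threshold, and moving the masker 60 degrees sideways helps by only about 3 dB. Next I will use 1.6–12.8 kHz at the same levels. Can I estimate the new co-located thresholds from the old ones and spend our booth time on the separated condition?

You need to measure the new co-located baseline. A density correction gives only 10 log10(5/2), or 4 dB, whereas thresholds may rise by about 20 dB. Confining random tones to three octaves around the signal largely removes the ease of picking it out. An underestimated baseline could hide real spatial release or make separation look harmful.

Start by measuring thresholds with four tones within a third of an octave of 4.5 kHz, at your usual level and timing. Use these as first estimates of the new co-located thresholds, and set staircase starts and limits above them. Until then, allow 20 dB, treating it as a rough figure with limited support.

Next, interleave both ranges at both positions in the same listeners. Add a ten-tone broadband condition to match tones per octave. Express thresholds relative to quiet, and expect listener differences to shrink with the narrow range.

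Finally, subtract separated from co-located threshold within each range. Your present 3 dB probably reflects a floor, so check individuals. High-pass release may nevertheless stay small, even with strong masking.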